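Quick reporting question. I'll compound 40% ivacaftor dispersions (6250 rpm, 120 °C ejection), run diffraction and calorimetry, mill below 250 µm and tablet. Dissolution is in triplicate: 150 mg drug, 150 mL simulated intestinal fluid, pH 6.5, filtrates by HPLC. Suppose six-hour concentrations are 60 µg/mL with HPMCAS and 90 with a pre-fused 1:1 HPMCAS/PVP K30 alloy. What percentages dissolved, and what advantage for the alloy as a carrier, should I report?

Complete release of 150 mg into 150 mL would give 1,000 µg/mL, so the arithmetic is simple. What needs thought is whether the comparison fairly reflects the carriers.

Melt processing was developed largely around drugs that melt or dissolve readily in hot polymer. Ivacaftor melts far above 120 °C, so you rely on shear and dissolution into the polymer, and crystals could survive in the HPMCAS batch. To explain the gap simply as unavailable drug, about a third of it would have to remain crystalline, which diffraction would show plainly. Traces could matter by seeding precipitation, but HPMCAS is a strong crystallization inhibitor, and nothing here suggests that it would retain seeds when the alloy does not. Your planned checks are a reasonable safeguard. Give diffraction more weight, since crystals can dissolve into the polymer during a calorimetry scan.

The usual dissolution test also assumes a drug that dissolves molecularly under sink conditions. Your dose far exceeds ivacaftor's solubility, and filtrates can contain drug in micelles or small drug-rich particles, all of which HPLC counts. That share could be substantial, so the result describes filterable drug. It remains a valid comparison with the same medium and filter, although it does not establish a matching gain in free drug or absorption.

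Assuming both dispersions are amorphous by diffraction, report 6% dissolved for HPMCAS and 9% for the alloy at six hours, stating the non-sink conditions and filter pore size. The alloy gives a 1.5-fold concentration, which is 50% higher, or 30 µg/mL and three percentage points more. That is its advantage over HPMCAS alone at 40% loading. Crediting the pre-fusion itself, as opposed to the added PVP, would require comparison with an unfused 1:1 blend.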